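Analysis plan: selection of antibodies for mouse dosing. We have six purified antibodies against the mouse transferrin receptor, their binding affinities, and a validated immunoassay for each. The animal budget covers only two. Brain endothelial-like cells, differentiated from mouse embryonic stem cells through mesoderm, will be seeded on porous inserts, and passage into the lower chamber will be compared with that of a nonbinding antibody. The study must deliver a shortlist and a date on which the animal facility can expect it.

Selection will use mature monolayers only, because leakage makes good and poor candidates look alike. These cells need about a week to tighten, so the 48-hour human iPSC schedule does not apply. Inserts will receive collagen IV/fibronectin, for roughly double the resistance expected on laminin-511, and daily medium containing 10 µM retinoic acid. Transport is booked for day 7, adjustable within days 5–10, on inserts that have plateaued at 300 Ω·cm² or more. Because this timing rests on one line, daily resistance readings will confirm it. The shortlist will follow the immunoassays in week two.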